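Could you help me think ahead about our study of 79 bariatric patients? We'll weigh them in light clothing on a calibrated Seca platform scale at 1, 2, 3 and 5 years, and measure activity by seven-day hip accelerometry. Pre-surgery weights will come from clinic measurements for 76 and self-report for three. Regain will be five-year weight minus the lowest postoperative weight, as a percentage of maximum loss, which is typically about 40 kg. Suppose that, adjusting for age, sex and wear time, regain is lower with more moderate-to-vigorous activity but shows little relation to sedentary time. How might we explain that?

Let's imagine our explanation proves wrong even though the scale and accelerometers worked perfectly. One input that calibration never touches is the three self-reported starting weights. Those enter only the denominator of regain. If someone regains 8 kg after losing 40 kg, we get 20%, and a 5 kg reporting error moves that to about 18% or 23%. Patients will probably differ by tens of percentage points, so errors this small in three of 79 are very unlikely to create or hide an association. A rerun without them would confirm that.

Working further back, we reach something our adjustments cannot see, which is the direction of the effect. Regaining weight can make brisk movement harder, and people who exercise may also follow dietary advice more closely. Either could plausibly account for part of the association. That limits our causal claim, while leaving the observed pattern intact.

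Does the pattern make physiological sense? An extra 20 minutes of brisk walking costs roughly 80 to 100 kcal a day, enough to matter by a few kilograms over years. Replacing sitting with standing or pottering costs much less per minute, and a hip monitor often classes quiet standing as sedentary anyway. Someone can also walk briskly for half an hour and sit for ten hours, so the two measures need not move together.

We could reasonably explain the result by saying that moderate-to-vigorous activity is more closely tied to weight maintenance than total sedentary time, plausibly through energy expenditure, preservation of lean tissue and appetite regulation, and perhaps as a marker of broader adherence. We would present it as an association that may run both ways, noting that 79 patients cannot exclude a small sedentary effect. The three self-reports do not change that reading.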